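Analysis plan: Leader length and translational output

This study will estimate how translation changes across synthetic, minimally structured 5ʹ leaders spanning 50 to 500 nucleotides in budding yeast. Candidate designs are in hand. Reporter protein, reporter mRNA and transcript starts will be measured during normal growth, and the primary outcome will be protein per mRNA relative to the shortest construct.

Sequences will be audited before any slope is fitted, because selection against pairing can enrich repressive cytosine-rich motifs whose number tracks length. A simple regression would assign their effect to length itself.

Eligible leaders must lack known repressive motifs and upstream start codons, junctions included, and share both their start context and approximately 45 cap-proximal nucleotides. Failing designs will be replaced.

We anticipate a decline near twofold, a guide with narrow support. A substantially larger decline, plateau or rebound will trigger another motif search and length-matched replacement of suspect segments before interpretation.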